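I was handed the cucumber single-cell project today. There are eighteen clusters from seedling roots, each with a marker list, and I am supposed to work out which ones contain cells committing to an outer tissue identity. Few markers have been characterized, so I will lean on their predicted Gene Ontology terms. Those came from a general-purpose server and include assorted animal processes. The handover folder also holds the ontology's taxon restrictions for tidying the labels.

First I need a vocabulary grown from experimental annotations across green plants, with all ancestors included. Pruning downward could erase my best clue: epidermis development has been flagged as non-plant, yet epidermal cell fate specification beneath it describes real root genes.

I'll judge each taxon conflict by its source annotations, preserve true plant processes, and regenerate ancestors if I reject anything. Marker predictions falling outside the vocabulary will become their closest accepted ancestors along every route upward. I'll keep the originals and count these replacements only as leads when naming clusters.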